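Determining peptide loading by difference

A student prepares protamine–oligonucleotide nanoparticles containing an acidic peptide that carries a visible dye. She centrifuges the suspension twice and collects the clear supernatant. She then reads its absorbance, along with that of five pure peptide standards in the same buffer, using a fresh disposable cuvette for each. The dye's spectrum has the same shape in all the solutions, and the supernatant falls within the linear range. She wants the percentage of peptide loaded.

Calibration with pure peptide can mislead in reversed-phase HPLC, where an acidic peptide may partly remain in the instrument and elute with the next injection, especially when protamine is lacking. There, standards and separated supernatants need an equal protamine spike and a carry-over check. These readings, however, come from individual cuvettes, with no shared injector or column to pass peptide between samples. The ordinary calibration is appropriate. The student reads the free concentration from her line and calculates loading (%) as 100 × (1 − free concentration / total applied concentration).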